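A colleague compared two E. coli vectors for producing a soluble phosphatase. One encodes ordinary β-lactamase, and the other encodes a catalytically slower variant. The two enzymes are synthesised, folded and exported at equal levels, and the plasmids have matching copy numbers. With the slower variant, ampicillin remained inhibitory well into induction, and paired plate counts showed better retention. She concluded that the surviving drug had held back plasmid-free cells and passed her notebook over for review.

Such counts arise when cells that lose the plasmid begin outgrowing producers once the ampicillin is gone. Had she delayed that moment by making less enzyme, reduced burden would be a competing explanation, requiring a comparison without antibiotic. Her vectors, however, make and export equal amounts of marker at equal copy number, so neither saves the cell that work. Her drug measurements also place the extra selection within the production period. The conclusion is reasonable as written, and she should report the retention difference alongside the time that ampicillin remained inhibitory.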